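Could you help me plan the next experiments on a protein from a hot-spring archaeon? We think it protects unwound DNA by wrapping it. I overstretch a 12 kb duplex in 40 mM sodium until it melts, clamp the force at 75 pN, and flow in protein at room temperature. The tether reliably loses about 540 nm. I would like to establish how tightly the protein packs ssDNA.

First, work out how much shortening could occur with no packing. The peeled strand usually stays attached and slack. If your protein couples it to the loaded strand, each carries half the force and stretches less.

Fit bare ssDNA in your buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Typical values are L = 0.565 nm/nt, p = 0.72 nm and S = 800 pN, with kT = 4.11 pN·nm. These put x(75) − x(37.5) near 0.048 nm/nt, or 580 nm for your construct. That is close enough to make coupling the leading explanation, although a match cannot prove it.

Next, attach both beads to one strand and digest its partner with exonuclease. Verify the bare curve, then repeat at 75 pN in the same buffer. Confirm binding by taking koff from washout and kon = (kobs − koff)/c from association at concentration c. Occupancy is c/(c + koff/kon).

If occupancy stays high while most shortening vanishes, the signal needed the second strand. Measure packing on the digested tether, including lower forces, where wrapping meets less resistance.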